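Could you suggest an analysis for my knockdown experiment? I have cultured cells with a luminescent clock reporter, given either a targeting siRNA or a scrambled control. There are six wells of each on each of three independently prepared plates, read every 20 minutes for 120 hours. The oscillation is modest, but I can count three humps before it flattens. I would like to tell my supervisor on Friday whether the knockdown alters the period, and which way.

Different landmarks on a wave are only guaranteed to give the same period when its shape repeats. Fading humps like yours may change shape, and if your wells share that distortion, one estimator can show significant shortening while another shows significant lengthening. A small p-value will not warn you, so plan on five parallel analyses.

Start by dropping spikes and the opening 12 hours. Subtract a centered 24-hour moving average, apply three-hour smoothing, and keep hours 24 to 96 for every analysis.

Next, establish how many wells in each group are rhythmic. Take an exponential trend out of the raw readings and test the circadian spectral peak against a background proportional to 1/frequency². If few scrambled wells pass, your reference period is unreliable.

The essential job is a table with a row per well and five period columns. One holds τ from y = A·exp(−kt)·cos(2πt/τ + φ). The others hold the average spacing of peaks, of troughs, of upward mean-crossings and of downward mean-crossings. Do not merge them or substitute a second sine-fitting program, which would share the fit's assumptions.

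Plot each row's coefficient of variation (standard deviation/mean) by group. As an informal guide, 10% means the methods scatter by over two hours. Then test the difference in group means in each column, shuffling labels within plates 10,000 times and using a Bonferroni threshold of 0.05/5 = 0.01.

On Friday, show all five differences. Matching signs justify a direction and a range of sizes, even where some tests fall short. An effect in just one column is tentative. If significant columns disagree in sign, say, "We could not establish a consistent change, because the direction depended on the method."

Nobody has shown which column deserves most trust, and evidence for such reversals is narrow, so follow up with another reporter or a longer run. Should amplitude or damping come up, compare the fitted values with peak-to-trough heights and 1 − (second-cycle amplitude/first-cycle amplitude).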